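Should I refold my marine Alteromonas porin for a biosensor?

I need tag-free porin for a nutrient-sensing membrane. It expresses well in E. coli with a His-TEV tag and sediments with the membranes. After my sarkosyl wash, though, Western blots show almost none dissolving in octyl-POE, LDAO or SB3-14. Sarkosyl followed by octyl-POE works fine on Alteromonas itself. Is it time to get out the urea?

Accepted answer: First try membranes that haven't touched sarkosyl. Your three failures share that step, and it can make a porin in E. coli resist detergents that would otherwise dissolve it. The Alteromonas result doesn't rule this out.

Resuspend fresh total membranes in 20 mM Tris-HCl pH 8.0, 150 mM NaCl and EDTA-free inhibitors, with either 5% Elugent or 1% SB3-14. Set up sarkosyl-washed controls alongside. Rotate overnight at 4 °C, spin at 100,000 × g for an hour, and load the same proportion of each pellet, extract and wash on your Western. This behaviour isn't widely documented, so those controls matter.

If skipping the wash moves your band into the extract, scale up that way. Since you need the tag off, test TEV in both detergents first. SB3-14 can inactivate it, making Elugent the better first bet.

Your extract will be dirtier, but nickel, cleavage, reverse nickel and gel filtration should clean it up. Then check oligomeric state and compare boiled with unheated samples before considering refolding.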